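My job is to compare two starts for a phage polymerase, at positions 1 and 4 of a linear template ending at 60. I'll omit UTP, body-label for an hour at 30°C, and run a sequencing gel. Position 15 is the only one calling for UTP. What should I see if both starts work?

I'll be naming RNAs by length alone, which fails whenever two different molecules come out the same size. Could that happen here? A stop made by omitting a nucleotide can leak. Downstream RNA then continues to the next stop, and if the extra distance equals the gap between starts, it passes for upstream RNA. The longer band would be just an upper bound until its 5′ end was identified.

But that needs a second stopping place, and mine has none before the template ends. Anything slipping past 15 runs off at 57 or 60 nucleotides, nowhere near my bands.

So I expect 14 nucleotides from the upstream start and 11 from the downstream one, and I'll assign them by length.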